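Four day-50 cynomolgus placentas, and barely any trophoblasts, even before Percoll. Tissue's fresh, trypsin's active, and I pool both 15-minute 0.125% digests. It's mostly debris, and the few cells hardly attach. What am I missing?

You're probably discarding the cytotrophoblasts with the leftover tissue. Two short, dilute digests likely just strip the syncytium into debris, and the good cells come off much later.

Digest well-washed, minced villi at 37°C with 0.1 to 0.2 mg/mL DNase I. Use 0.1% then 0.2% trypsin for 10 minutes each, unshaken, then six shaken 30 minute rounds of 0.2%. Quench each in serum and count it separately, then pool only the cell-rich fractions for Percoll. Expect those in rounds 4 to 8, but that's rhesus timing, so check yours. Plated densely, they should attach better. Aim for 90% CK7-positive, vimentin-negative at 24 hours, since double-positive cells can make early fractions look pure by CK7 alone.

To check, stain sections of the leftover villi for CK7. A retained layer confirms underdigestion, and if it survives the longer protocol, add 15 minutes of 1 mg/mL collagenase, accepting more fibroblasts. Bare villi mean you're losing cells after release, so pipette more gently and look for DNA gel on the strainer.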